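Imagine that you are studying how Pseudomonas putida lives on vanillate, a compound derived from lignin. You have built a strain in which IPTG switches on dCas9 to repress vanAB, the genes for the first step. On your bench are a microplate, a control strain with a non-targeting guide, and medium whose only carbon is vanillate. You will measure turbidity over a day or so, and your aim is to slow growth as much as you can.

When would you add the IPTG? Most of you will say at the very beginning. Yet when you silence the route to a cell's only food, waiting can deepen the slowdown nearly twofold. Nobody is sure why. Perhaps inducing during lag hands the culture to its least repressed members.

So let uninduced cells start growing on vanillate. Subtract the blank, plot the natural logarithm of OD, and add inducer when that plot first becomes a rising line. At that moment the culture must still have room to increase more than eightfold. Why eightfold? Repression leaves existing enzyme in place, and it takes about three doublings to dilute it. A very stable protein can need more than six.

Then slide a short window along the curve and find the shallowest slope after induction. Compare it with the slope before induction, and with your induced control at the same density.

This rule has a small evidence base, so give a few wells IPTG at the beginning too, and let your own target settle the matter.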